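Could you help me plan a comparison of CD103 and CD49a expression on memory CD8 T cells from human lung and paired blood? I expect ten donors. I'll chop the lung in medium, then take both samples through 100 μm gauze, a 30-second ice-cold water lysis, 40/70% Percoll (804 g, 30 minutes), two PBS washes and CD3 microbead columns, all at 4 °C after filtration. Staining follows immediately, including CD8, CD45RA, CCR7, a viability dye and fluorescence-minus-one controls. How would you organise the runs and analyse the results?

The main question is which lung cells reach the cytometer. Chopping without digestion releases vascular and loosely held T cells more readily than those anchored in epithelium, so the CD103-positive fraction may be understated. Erasing the contrast would require an almost entirely blood-derived preparation, which is unlikely with well-rinsed, finely minced tissue. Avoiding enzymes also protects surface epitopes.

Water lysis could damage lymphocytes, but they generally tolerate 30 cold seconds if concentrated saline promptly restores isotonicity. They should then collect at the 40/70% Percoll interface. CD3 beads could trigger signalling, but cold handling and immediate staining leave little opportunity for either integrin to change.

The plan is therefore suitable. Each donor's lung and blood should be processed together, recording tissue weight, sampling site, processing delay and viable yield. Percoll should be isotonic and spun without the brake. Antibody lots and calibrated cytometer settings should stay constant, with fluorescence-minus-one controls for each tissue because autofluorescence differs. Gating should proceed through lymphocytes, singlets, live cells and CD8-positive cells, with CD3 purity checked on an aliquot. Excluding CD45RA-positive, CCR7-positive naive cells leaves the memory population, ideally several thousand events per sample.

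For each donor, the analysis should give all four CD103/CD49a quadrants, with the double-positive percentage as the primary outcome. The ten pairs can be plotted as connected points and compared by Wilcoxon signed-rank test, reporting the paired difference and its confidence interval. Repeating this within CD45RA-negative, CCR7-negative cells checks whether subset composition explains the difference. Both markers should be clearly enriched in lung, with double-positive cells rare in blood, and the percentages should be described as applying to mechanically recovered cells.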